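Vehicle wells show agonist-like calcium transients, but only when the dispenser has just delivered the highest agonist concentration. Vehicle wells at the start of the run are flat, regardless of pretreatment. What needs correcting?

The dispenser is most likely carrying agonist over into the next wells, so its tip handling or washing needs correcting. Even 0.1% carryover from a dose 1,000 times the EC50 delivers a half-maximal concentration.

Use fresh tips for each addition if you can. With fixed tips or tubing, start with three to five washes, covering the outside of the tips too, and replace the wash liquid. For a hydrophobic or sticky agonist, include a compatible solvent wash, such as 70% ethanol, followed by thorough buffer rinses. Dispense from low to high concentration, ideally with a separate line for vehicle. Replace the vehicle in the source plate or reservoir as well, since dirty tips may have contaminated it.

To check the fix, dispense vehicle, the top dose, then four vehicles from separate fresh source wells. Carryover gives responses that shrink along that sequence, while adequate washing leaves all four as flat as the first. If responses persist, add fresh vehicle by hand with a clean tip at the same point. A flat trace then means you should replace the dispenser's tips, tubing or seals.

Repeat the affected runs where possible, because low doses following the top dose were probably contaminated too, and inflated vehicle values distort normalization and EC50 estimates. Keep one vehicle well after the top dose as a routine check.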